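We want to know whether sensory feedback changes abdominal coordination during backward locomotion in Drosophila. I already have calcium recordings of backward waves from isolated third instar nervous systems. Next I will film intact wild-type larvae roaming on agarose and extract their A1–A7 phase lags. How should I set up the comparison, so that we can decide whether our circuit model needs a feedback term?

First, tie a single strand teased from dental floss around each intact larva's thorax, and keep it on while filming. Roaming animals rarely exceed two successive backward waves, too few for dependable phases, whereas constricted ones give 3–10. Aim to indent without cutting, and work out the tension on spares.

Using straight bouts, compare lags as fractions of a cycle, with animals as replicates. Expect no detectable difference from the isolated preparations. Support for that is thin, so examine your confidence interval before dropping feedback, and do not assume that speeds match.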